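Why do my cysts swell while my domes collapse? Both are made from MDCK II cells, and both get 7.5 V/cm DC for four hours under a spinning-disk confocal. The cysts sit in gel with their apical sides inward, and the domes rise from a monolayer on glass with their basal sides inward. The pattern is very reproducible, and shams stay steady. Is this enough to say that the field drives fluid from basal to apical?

**Best answer:** The usual approach equates volume change with transport, but it overlooks electrotaxis of the sheet around each dome. That movement probably causes rim failure, and it can turn inflation into reproducible deflation. Stop it, and you should expect your domes to swell too.

Find the LY294002 concentration that stalls flat monolayers at your field. Try 25 µM, since 50 µM can send them backward. Avoid blebbistatin, which relaxes the wall and alters inflation. Take off silicone stencils, pretreat for one hour and perfuse at the same dose. Run field and sham, each with and without inhibitor.

Stalling can be patchy, so measure velocity around every dome. Choose a cutoff from sham motion without seeing the volumes, apply it throughout, and report moving domes separately. Compare the baseline-normalized volumes of stationary domes with drug-treated shams.

Then plot volume change against local speed. Shrinkage should become swelling as speed falls, suggesting that the lumen fills whichever surface faces it. That interpretation remains provisional, because domes and cysts also differ in geometry.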